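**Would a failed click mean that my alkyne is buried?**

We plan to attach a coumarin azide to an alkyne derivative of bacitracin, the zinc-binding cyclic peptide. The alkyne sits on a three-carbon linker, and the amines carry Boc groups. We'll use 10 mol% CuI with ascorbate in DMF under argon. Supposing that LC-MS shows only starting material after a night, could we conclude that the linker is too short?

**Best answer**

Your substrate can bind metals, and it outnumbers your metal catalyst ten to one. A reactant in that position can take the catalyst out of circulation, and capping one kind of binding group leaves the others available. A perfectly accessible reaction site then looks dead.

Here the zinc binding is reason to suspect that bacitracin will hold copper too, even with its amines covered. So no, you couldn't blame the linker, and you might spend weeks making a longer one that fails as well.

Boc protection doesn't guarantee a ligand-free click on a metal-binding peptide. Protected caspofungin can give no product, probably because its remaining groups sequester copper, yet couple once 2,2′-bipyridine is added. Results differ between labs, so for bacitracin this needs testing.

Include the ligand in your first attempt. A reasonable guess is 0.2 equivalents each of CuI and bipyridine, premixed, with 0.4 of ascorbate and two of azide. Check by LC-MS at two hours. If it stalls, couple your azide to a simple alkyne with and without the peptide. A buried alkyne shouldn't stop another molecule from reacting, so inhibition would point to trapping, and you should then try more copper-ligand complex or THPTA.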